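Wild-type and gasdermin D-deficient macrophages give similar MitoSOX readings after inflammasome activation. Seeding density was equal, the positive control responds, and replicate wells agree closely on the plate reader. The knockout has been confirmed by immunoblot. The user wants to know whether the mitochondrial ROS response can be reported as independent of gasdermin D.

Comparing wells directly assumes equal cell retention, but pyroptosis removes wild-type cells and their signal. Rerun with and without 5 mM glycine, added an hour before stimulation and kept in all subsequent solutions. Because glycine suppresses rupture without closing gasdermin pores, it can uncover higher wild-type ROS. Before staining, confirm that it lowers wild-type lactate dehydrogenase release to around the knockout level. SYTOX enters through pores and cannot show this. Protection is not established for every trigger, so if release still differs, reduce stimulus strength or duration before interpreting fluorescence.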